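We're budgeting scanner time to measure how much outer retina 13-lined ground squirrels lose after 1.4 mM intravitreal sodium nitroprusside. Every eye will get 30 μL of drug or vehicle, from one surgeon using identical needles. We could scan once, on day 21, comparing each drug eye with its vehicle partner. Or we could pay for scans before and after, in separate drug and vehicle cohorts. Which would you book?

Injection trauma is the usual concern, but matched volumes and technique cover it in either design.

What concerns me is that the cheaper option contains no unexposed individual. Comparing two sites in one body reveals only how much more one changed than the other, and anything that the treatment does to both is invisible.

In these squirrels, a damaging dose of nitroprusside can cause degeneration in the partner eye as well. Your single session could then make a severe lesion look mild, or miss it. The mechanism and the average bias are unknown, so you couldn't correct the figure afterwards.

Book the second option. Randomize animals, balancing age and season, to drug in one eye and vehicle in the other, or to vehicle in both. Register the day 21 volume scans to baseline at several locations, because damage is patchy. Work out each eye's fractional loss, and subtract the vehicle cohort's mean from the mean for drug eyes. Treat the partner eyes as a result too: have them graded masked against the vehicle cohort, and state how many have lesions.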